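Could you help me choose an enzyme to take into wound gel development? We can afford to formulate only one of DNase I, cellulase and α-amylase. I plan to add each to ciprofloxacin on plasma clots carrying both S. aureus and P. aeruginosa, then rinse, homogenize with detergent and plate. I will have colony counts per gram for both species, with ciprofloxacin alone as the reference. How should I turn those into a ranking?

Make sure the suspensions you plate are equally dispersed before you rank anything. All three enzymes raise S. aureus counts in this model, so your current plan could put the best one last. For DNase I, the likely explanation is that it breaks up clusters. An intact cluster gives one colony, while its separated cells give one each.

Set up the comparison as follows.

1. Include untreated clots, ciprofloxacin alone, each enzyme alone and each combination. The enzyme-only arms show how far each candidate moves the counts, though not why. Don't subtract those shifts, because you might remove real growth.

2. Collect the treatment fluid and rinses, wash their cells free of ciprofloxacin, and include them in the totals. Report each species per whole biofilm. A per-gram figure penalizes any enzyme that shrinks the clot.

3. For each candidate, divide a washed homogenate from a clot that received no enzyme. Give one half enzyme and the other buffer, too briefly for growth, then examine both under the microscope and plate them.

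4. If both halves have few clumps and similar counts, regard increases in the main experiment as probably real. If clumps survive, try stronger dispersal. If they shrink and colonies increase, your processing is undercounting.

5. For undercounting, try a short digestion or mild sonication first, applied to washed samples from every arm. Verify that it doesn't kill cells that are already dispersed, and that clump sizes now agree.

A combination whose total falls clearly below ciprofloxacin alone has already shown a benefit against that species, because splitting clumps cannot lower a count. Your choice also depends on the size of each benefit, so use the matched suspensions to calculate each species' log reduction relative to ciprofloxacin alone. Formulate the enzyme that performs best across both species on those figures.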